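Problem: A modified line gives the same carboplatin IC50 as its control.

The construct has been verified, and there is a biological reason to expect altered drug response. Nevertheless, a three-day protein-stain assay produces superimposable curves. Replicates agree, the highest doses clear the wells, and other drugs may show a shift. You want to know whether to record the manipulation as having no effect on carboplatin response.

Repeat the assay with a 120-hour exposure alongside the 72-hour one before recording a negative. Even large resistance can be missed early, probably because lethally damaged cells linger and take up stain. Agreement among replicates does not test for this. Empty top-dose wells say little about delayed death at lower doses, and other drugs validate only their own timing.

Use matched vector controls and at least three independent experiments. Widen the dilution series at the low end, and plate so that untreated cells grow throughout. Normalize within each line and time, then calculate IC50(modified)/IC50(control).

If the curves separate late, check for a growth-rate effect with GR = 2^[log(T/T0)/log(U/T0)] − 1. Here T and U are the treated and untreated signals, and T0 comes from a plate fixed at dosing. Confirm with a second endpoint, such as late PARP and caspase-3 cleavage.

If they remain together, report no detectable effect over the durations tested. Support for masking comes from just one cell model, so treat 120 hours as a starting point.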